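Evenly scattered neurons on stripes of a guidance protein invite the conclusion that they cannot sense it. However, a dose sufficient to repel one population may be too low to halt another, which collects on stripes about five times stronger.

Mouse immune cells can likewise seem to lack LRRK2 protein under staining that works on human cells, probably because they hold less. In each case, a setting borrowed from an easier target makes "less" read as "none".

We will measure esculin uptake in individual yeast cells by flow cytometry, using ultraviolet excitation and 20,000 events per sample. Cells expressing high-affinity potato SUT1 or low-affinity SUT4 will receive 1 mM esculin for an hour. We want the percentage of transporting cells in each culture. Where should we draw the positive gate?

A shared test strength again faces unequal responders, and the weaker may overlap the blank wherever the boundary is drawn.

| Role | Neurons | LRRK2 | Yeast |
|---|---|---|---|
| Borrowed setting | Repelling dose | Human protocol | 1 mM esculin |
| Detected | Repelled cells | Human cells | SUT1 |
| At risk | Halting cells | Mouse cells | SUT4 |

We could therefore undercount transporting SUT4 cells badly. Unlike scarce LRRK2, the probable limitation is substrate occupancy, which we can raise.

In bulk readings, 1 mM can leave functional SUT4 at background, whereas 8 mM at pH 5 can resolve it. Reports conflict, and cytometry needs its own check. Compare both concentrations at pH 5 before gating. Set each gate on empty-vector cells given the same concentration, and accept a shift only if 20 mM sucrose reduces it more than glucose or sorbitol does.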